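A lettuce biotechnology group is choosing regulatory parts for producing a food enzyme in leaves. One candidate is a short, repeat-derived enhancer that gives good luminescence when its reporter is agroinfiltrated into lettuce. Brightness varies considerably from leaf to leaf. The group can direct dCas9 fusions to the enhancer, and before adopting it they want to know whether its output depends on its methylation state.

Write the light from a patch as L = A × E × B × f(m). Here A describes the leaf, E the fusion's general effects, B the effect of guide-directed binding, and f(m) the enhancer's activity at methylation level m.

The host sets the starting level, m₀. If that is near its ceiling, a methyltransferase barely changes m, and L stays flat however strongly f depends on methylation. The design therefore needs a demethylase, dCas9 fused to the human TET1 catalytic domain, to lower m₀ to m₁.

Within a leaf, dividing targeting by scrambled cancels A and E. Active TET1 leaves B × f(m₁)/f(m₀), and dead TET1 leaves B. Assuming equal binding, their quotient is:

R = active ratio ÷ dead ratio = f(m₁)/f(m₀).

Thus R < 1 implies that methylation supports expression, and R > 1 implies repression. A methyltransferase inverts these interpretations. The procedure follows.

1. Put the enhancer before a minimal promoter and luciferase. Prepare promoter-only and methylation-independent reporters, which should stay unchanged.
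2. Use central and terminal guides one at a time, since m apparently changes only locally.
3. Combine each, and a scrambled guide, with active TET1, dead TET1 and unfused dCas9. Shifts shared with the last two suggest B is responsible.
4. Include active and dead methyltransferase in case m₀ is low.
5. Calculate R within leaves and test log R against zero across plants.
6. Estimate m₀ and m₁ by bisulfite sequencing scrambled and targeted reporters. High m₀ favors TET1, and low m₀ favors addition. If m never changed, R = 1 is uninformative.
7. If lettuce seems saturated, integrate the enhancer before an aureobasidin A resistance gene in methylation-free Saccharomyces cerevisiae. Express dCas9-MQ1(Q147L), compare targeting and scrambled growth across eight or more colonies, and confirm reversal by methylation inhibitors. Missing plant regulators make a yeast negative inconclusive.

The case for host methylation rests on sparse, indirect evidence from Nicotiana benthamiana, so step 6 must establish whether it applies in lettuce.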